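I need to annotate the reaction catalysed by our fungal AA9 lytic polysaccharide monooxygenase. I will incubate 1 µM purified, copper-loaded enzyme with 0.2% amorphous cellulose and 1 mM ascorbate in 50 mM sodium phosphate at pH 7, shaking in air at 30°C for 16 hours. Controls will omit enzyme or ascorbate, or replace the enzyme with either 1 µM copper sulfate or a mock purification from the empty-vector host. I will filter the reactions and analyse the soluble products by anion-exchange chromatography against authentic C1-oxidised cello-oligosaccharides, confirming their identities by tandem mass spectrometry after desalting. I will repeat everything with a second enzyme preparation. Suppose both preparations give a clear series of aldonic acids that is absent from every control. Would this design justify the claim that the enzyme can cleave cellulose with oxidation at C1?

Ascorbate and copper in air generate peroxide and hydroxyl radicals, and sixteen hours is ample time for those to damage cellulose. Could copper that has escaped from my protein be making the products? The copper sulfate reaction contains as much metal as the enzyme would release if it lost all of it, with the same reductant, buffer and substrate, and it gives no aldonic acids. Radical attack would also tend to give a mixture of oxidation products at several positions. The reaction without enzyme likewise excludes acids that were already in the cellulose or were formed by ascorbate alone.

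A contaminating fungal enzyme deserves more thought, because a cellulase could release oligosaccharides and a dehydrogenase could then oxidise their reducing ends, giving the very compounds I am looking for. However, host proteins that follow my purification should also turn up in the mock, which is negative. A contaminant might travel specifically with my protein and so miss the mock, but that pair of activities would have no obvious need for ascorbate, and my products do need it. The second preparation makes a chance contamination less likely still.

The peaks themselves could be misassigned, particularly since C4-oxidised products degrade in the alkaline eluent and an aldonic acid has the same mass as the hydrated C4 ketone. Mass alone would therefore be insufficient, but I will have both retention against authentic standards and fragmentation. As for cleavage, a series of short, soluble oxidised chains appearing from insoluble cellulose is what breaking the polymer should produce. Oxidation of existing soluble fragments would require a pool of them, which would be evident in the chromatograms without enzyme.

None of these alternatives fits the supposed results, so I would run the design unchanged and conclude, with high confidence, that the enzyme can cleave amorphous cellulose with oxidation at C1. That wording leaves open whether it also oxidises C4 and whether oxygen or peroxide is the cosubstrate, and the annotation needs neither question settled.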